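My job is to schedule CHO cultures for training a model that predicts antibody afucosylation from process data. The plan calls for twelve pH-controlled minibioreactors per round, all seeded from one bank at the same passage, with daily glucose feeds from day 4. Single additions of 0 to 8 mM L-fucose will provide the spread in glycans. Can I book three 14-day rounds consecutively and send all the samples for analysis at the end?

Drift in cell age is the obvious objection, but a common bank and passage answer it. I am less comfortable that all my variation depends on a trickle of one substrate beside a flood of a similar one. Cells may hardly respond across such a range, conceivably because even its top is small in proportion. If my fucose doses all behave like zero against full glucose, I will spend six weeks teaching a model that fucose is irrelevant.

Fucose can lower afucosylation when it takes over a sizable part of the sugar feed, even where boluses do nothing. Findings vary among labs, and the benefit could come from dose or timing as well as ratio, so the first round has to check it here.

I will run duplicates with 0, 8, 17, 33 and 67% of the glucose mass replaced by fucose at every feed. The last pair will get the same fucose as the 33% vessels, with full glucose. Fucose supplies little energy, so I will follow residual glucose and viability, and allow for losing about a fifth of the titer at the top. My response will be total afucosylated minus high-mannose glycans. I will book an analysis break after round one, and set the remaining rounds from the fractions that actually spread the values.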